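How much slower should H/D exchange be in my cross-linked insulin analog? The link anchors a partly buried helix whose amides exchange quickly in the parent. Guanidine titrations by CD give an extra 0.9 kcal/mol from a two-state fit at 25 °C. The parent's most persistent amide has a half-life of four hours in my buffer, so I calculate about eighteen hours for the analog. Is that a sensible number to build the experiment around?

Build it around four hours, with eighteen as the likely maximum. Fast exchange marks your helix as labile, however buried it looks. Anchoring it can move the CD curve substantially without much changing the core opening that exposes your slowest amide. A good fit won't warn you, since two overlapping transitions can look like one.

Give parent and analog identical schedules. Take 1D spectra immediately, because some fast amides near the link may show the biggest change. Then take frequent 2D spectra between one and twelve hours, and add points at one and two days. You need rates within about 5% to resolve modest slowing.

Work out PF = k_intrinsic/k_observed for each site. Assuming EX2 exchange, the global gain is RT ln(PF_analog/PF_parent), using only the most protected core sites. Tabulate the others as local effects.

Insulin self-associates, so check concentration dependence and keep CD and NMR conditions alike. An organic co-solvent can weaken dimers but may hide local differences.

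There is little published evidence on how general this mismatch is. Your late points will cover you if CD turns out to be right.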